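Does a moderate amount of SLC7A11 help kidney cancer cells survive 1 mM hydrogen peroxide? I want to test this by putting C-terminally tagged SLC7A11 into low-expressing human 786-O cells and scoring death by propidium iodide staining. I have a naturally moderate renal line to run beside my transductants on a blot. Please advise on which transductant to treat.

Treat the one whose cystine uptake matches your moderate line, even if its band is stronger. Low-expressing cancer cells can need more tagged SLC7A11 to reach that uptake than comparisons among unmodified lines suggest.

Make several expression levels, some exceeding the reference band. Compare [14C]cystine uptake per microgram of protein with parent and reference, using erastin controls and no peroxide, which raises uptake.

The level can reverse your answer: at 1 mM peroxide, roughly fivefold parental uptake protects, whereas roughly ninefold sharply increases death. Assign the name "moderate" from uptake, then start the survival assay.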